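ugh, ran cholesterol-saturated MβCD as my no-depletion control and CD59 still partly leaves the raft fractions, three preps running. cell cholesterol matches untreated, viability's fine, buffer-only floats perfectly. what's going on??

My best bet is that the loaded MβCD is removing other lipids. It keeps net cholesterol steady, but the complex exchanges constantly, and free cyclodextrin can take up sphingomyelin and phosphatidylcholine, making CD59 easier to solubilise. This doesn't happen in every system, so check it in your cells.

Next prep, run buffer, empty MβCD and loaded MβCD together, save the media, and check these in order:

- For lipid extraction, spin the media at 100,000 g for an hour and assay the supernatant for choline phospholipids. If they exceed buffer-only, confirm by TLC which membrane lipids fell per mg protein, and halve the dose or shorten exposure to 10 to 15 minutes.
- Cyclodextrin can shed GPI-anchored proteins, so blot the media pellet and supernatant for CD59. Shedding fits if the light fractions lose signal without the dense ones gaining, and also calls for milder treatment.
- Total cholesterol can hide a surface change. Check intact cells with a D4 probe, and adjust the ratio of loaded to empty MβCD until binding matches untreated.

Wash three times in cold buffer before lysis and match detergent to protein, since cyclodextrin binds Triton. Reprobing your existing blots for flotillin will show whether the shift extends beyond CD59.

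Any extra shift with empty MβCD could also reflect other lipids, even if cholesterol add-back reverses it, since added cholesterol may compensate for their loss. Confirm cholesterol dependence without cyclodextrin, using a statin plus low mevalonate in lipoprotein-deficient serum for about 48 hours.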